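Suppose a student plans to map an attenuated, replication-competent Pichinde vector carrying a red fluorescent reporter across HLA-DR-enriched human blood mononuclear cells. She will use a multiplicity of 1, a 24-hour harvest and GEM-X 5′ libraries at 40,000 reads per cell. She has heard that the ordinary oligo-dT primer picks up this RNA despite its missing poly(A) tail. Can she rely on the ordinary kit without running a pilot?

**Must she test it first?**
No. Under these conditions it detects vector RNA in roughly a third of monocytes. Custom primers might reveal more, but waiting for them is unnecessary.

**What must she add?**
Her reference needs the reporter and four viral genes, or those reads will be ignored. She also needs mocks, plus background checks in the exposed samples' empty droplets and lymphocytes.

**What should she report?**
Positive cells are not necessarily productively infected, so she should proceed and give each cell type's share of cells with any vector RNA.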